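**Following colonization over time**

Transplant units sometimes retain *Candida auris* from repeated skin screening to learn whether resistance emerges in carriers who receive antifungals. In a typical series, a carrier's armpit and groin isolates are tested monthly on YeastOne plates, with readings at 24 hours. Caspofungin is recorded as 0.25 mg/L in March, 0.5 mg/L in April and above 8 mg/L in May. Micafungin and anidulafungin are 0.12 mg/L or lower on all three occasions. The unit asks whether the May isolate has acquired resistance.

The telling detail is that caspofungin has leaped while the other two echinocandins have stayed low. An *FKS1* mutation would usually raise them too. The likelier explanation is that inhibited wild-type cells have converted the metabolic dye across the entire caspofungin row, leaving no color endpoint.

To resolve this, inspect the May isolate's wells from beneath with a magnifying mirror at 24 hours. Set color aside and select the lowest caspofungin concentration that cuts growth by approximately 50% against the drug-free control. Retain the off-scale result only if that reduction never occurs. Label the endpoint, since the earlier values came from the first purple or blue well and are not strictly comparable.

Continue to follow micafungin and anidulafungin by color, as growth reading can conceal their resistance. A rise above 0.25 mg/L in either warrants *FKS1* sequencing, well before the tentative 4 mg/L breakpoint is reached.

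Support for this off-label practice is limited and confined to *C. auris*. Laboratories should verify it with blinded readers, known genotypes and reference microdilution.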